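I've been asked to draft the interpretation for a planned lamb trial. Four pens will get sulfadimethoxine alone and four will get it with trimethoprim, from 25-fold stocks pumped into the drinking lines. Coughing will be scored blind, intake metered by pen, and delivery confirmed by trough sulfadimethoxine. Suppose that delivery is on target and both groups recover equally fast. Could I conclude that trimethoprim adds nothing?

The conclusion would be about one substance, while my evidence of delivery would be about another. Things that enter a water system together needn't leave it together, since each has its own limit on staying dissolved.

Trimethoprim is the vulnerable one here. It can arrive at roughly a twentieth of target alongside nearly all the intended sulfadimethoxine, even from a new stock that looks well mixed. It probably precipitates. If that happened in our shed, the two groups would be drinking almost the same treatment, and I'd be dismissing a drug that we had hardly given.

So no, I couldn't conclude that without a separate trimethoprim assay where the lambs drink. I'll request both drugs in the stock and at several troughs, before renewals and about 1, 4, 8 and 12 hours later, and combine each trough concentration with intake. I'll want plasma too, because even trimethoprim given directly by mouth barely reaches the blood of weaned lambs. If the extra assay is refused, its dose goes down as "not determined", with the nominal figure footnoted as possibly far too high.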